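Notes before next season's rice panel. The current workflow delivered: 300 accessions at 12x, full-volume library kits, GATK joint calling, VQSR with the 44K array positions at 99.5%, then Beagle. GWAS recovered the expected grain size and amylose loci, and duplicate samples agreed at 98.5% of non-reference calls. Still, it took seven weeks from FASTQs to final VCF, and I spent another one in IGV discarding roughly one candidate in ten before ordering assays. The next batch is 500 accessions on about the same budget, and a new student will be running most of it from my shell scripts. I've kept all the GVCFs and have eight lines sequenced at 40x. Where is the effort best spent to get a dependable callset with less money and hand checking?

My effort is best spent on better filtering and a pipeline the student can run, with the savings coming from smaller library reactions and lower depth. The GWAS hits show that common variants are sound, but discarding one candidate in ten suggests systematic artefacts, which duplicates can share.

I'll start by building a benchmark from the eight 40x lines and my IGV verdicts. Some 44K sites may be poorly called in my reads, teaching VQSR to accept artefacts and lowering the 99.5% cutoff. I'll drop those with QD < 2, FS > 60, MQ < 40 or SOR > 3 in my joint calls, then recalibrate the raw callset with the survivors as training and truth. To see whether that helps, I'll compare it with current VQSR, plain hard filters and, since the array mostly represents easy sequence, training on a broader set of confident calls, holding some lines back for testing.

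Depth won't cure mismapping, even in the 40x lines. In inbred rice, excess heterozygosity is a cheap flag for collapsed paralogues, so before Beagle I'll try removing sites with over 5 to 10% heterozygotes or twice the median depth. Those rules should catch my rejects while sparing the candidates I kept. Assay candidates also get an automatic check for unique flanks and nearby variants.

For cost, 500 accessions at 7x takes about the same sequence as 300 at 12x. I'll downsample the deep lines to 4x, 6x and 8x, impute without them in the reference panel, and score rare and common variants separately. About 6x will probably do, unless private alleles matter. Half-volume libraries get a trial on 16 to 24 samples, judged on duplication and coverage evenness, with full volume as the fallback.

The scripts go into Snakemake or Nextflow with pinned versions, restartable steps and automatic checks on depth, contamination and identity. Last season's logs should show where the seven weeks went, but splitting calling and joint genotyping by interval is the likely gain. The old GVCFs can join the new ones in GenomicsDB, provided the reference stays the same and GATK versions are compatible.

Before new data arrive, the student should reproduce one chromosome from last season. I'll also repeat a few old accessions across the new plates to expose batch effects.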